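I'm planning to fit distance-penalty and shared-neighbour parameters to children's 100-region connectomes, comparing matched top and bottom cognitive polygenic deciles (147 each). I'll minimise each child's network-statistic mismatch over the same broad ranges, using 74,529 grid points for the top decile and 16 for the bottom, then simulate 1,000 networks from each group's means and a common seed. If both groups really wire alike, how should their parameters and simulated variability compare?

Let's follow one child's wiring through to the final number, assuming the groups really are alike. We first reduce the connectome to network statistics, losing the same kind of detail in both groups. Next we turn those statistics into the best available parameter pair, and here the paths split. With square grids, the top decile gets 273 values per axis and the bottom gets four, so the steps are 1/272 and one third of the range, about a 90-fold difference.

A top-decile child can land close to the optimum. An identical bottom-decile child must move to one of 16 points, and the difference is left behind as mismatch. Good fits in these models usually occupy a narrow valley that such a grid can miss entirely. Could poorer fit then masquerade as different wiring? Here it is likely, because our search creates it. The dense search also gets thousands more chances at a lucky stochastic fit.

Next we average. Rounding errors would largely cancel if children were spread across many grid steps, but over broad ranges they will probably pile onto the same one or two points. The bottom mean then keeps a bias that could be a sizeable fraction of a step, and having 147 children only makes it look precise.

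Finally we simulate, leaving all between-child variation behind. Variability among the 1,000 networks reflects how strongly those two mean parameters constrain each new connection. Shifted parameters change that constraint, and a common seed cannot undo the shift.

So we should expect different fitted parameters, worse bottom-decile fit and probably different simulated variability, even with identical biology. The direction depends on where the coarse points fall. We should fit both groups with the same dense grid, or the same coarse-to-fine search, after which they should agree within sampling error. Refitting the top decile on the 16 points would show the artefact's size directly.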